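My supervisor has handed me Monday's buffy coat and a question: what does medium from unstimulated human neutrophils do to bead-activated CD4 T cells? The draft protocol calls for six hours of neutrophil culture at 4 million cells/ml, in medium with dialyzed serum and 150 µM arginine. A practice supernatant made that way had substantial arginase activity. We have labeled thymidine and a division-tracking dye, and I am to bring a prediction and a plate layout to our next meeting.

Vary the conditioning time before anything else, because it sets the direction of the answer. I'll collect at 30 minutes and at 24, 48 and 72 hours, keeping the six-hour sample as an extra. Neutrophils put out a small stimulatory factor almost immediately, but their arginase needs two or three days to tip the balance. My prediction for the draft protocol is thus more proliferation, perhaps severalfold, even without an inhibitor. The practice reading only tells me what the enzyme can do in an optimized assay. It doesn't mean arginine will disappear before the T cells divide.

Next comes density, for which I'll use 0.25, 1.25 and 4 million cells/ml. By 72 hours I expect the upper two to shut down division, while the lowest may never suppress.

I'll split every condition, giving half 1 mM nor-NOHA as the neutrophils go in. The plate also needs inhibitor-only, arginine-free and ordinary activated controls.

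I'll save medium for arginine measurements at each harvest and after T cell culture. A harvest value near 25 µM would fit strong suppression, without being a sharp threshold. Low final values could simply reflect consumption by growing T cells.

The readout is 48 hours of activation followed by 16 hours with thymidine. I'll divide each count by the same donor's activated medium control and verify ratios above one with the dye.

The nor-NOHA wells tell me how much stimulation is present, and their distance from untreated partners tells me what arginase takes away. Suppressive samples get a check with 500 to 1,000 µM arginine, which should lift them past control.

At the meeting I should say that the timings are provisional and the factor is unidentified. Isolation might trigger its release, or it might supply something dialyzed serum lacks, so I'll add a complete-serum comparison. My conclusions won't cover coculture, deliberately activated neutrophils or tumors.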